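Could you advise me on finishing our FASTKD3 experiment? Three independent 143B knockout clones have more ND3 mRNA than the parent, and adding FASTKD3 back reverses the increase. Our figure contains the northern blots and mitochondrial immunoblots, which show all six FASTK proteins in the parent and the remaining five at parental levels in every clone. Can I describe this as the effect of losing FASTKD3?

Yes, you can. That reading becomes unsafe when the parent already lacks a family member, or when editing lowers or raises a relative. HAP1 cells, for example, can lack FASTKD2, though laboratories differ and each stock needs its own check. Your blots settle both questions, since the family is complete in the parent and only FASTKD3 changes in the clones.

Go ahead with the standard analysis. Normalize ND3 to your loading control, compare parent, clones and rescue across biological replicates, and report that FASTKD3 loss raises ND3 mRNA in these cells.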